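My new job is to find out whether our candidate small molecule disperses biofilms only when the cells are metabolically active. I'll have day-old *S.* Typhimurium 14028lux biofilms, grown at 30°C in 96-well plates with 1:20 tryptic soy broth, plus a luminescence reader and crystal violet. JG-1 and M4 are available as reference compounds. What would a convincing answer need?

Above all, I have to find a dose that really shuts the biofilm down. Sodium azide at the 0.02–0.2% I put in stored buffers won't do it, and dispersal by still-active cells could fool me into calling our molecule metabolism-independent. These biofilms need around 6% (w/v) for 2 hours to go dark, light being my stand-in for metabolism.

So the first plate gets 0.5–10% azide and azide-free medium, with readings every 15 minutes. I'll take the lowest concentration and shortest exposure that suppress the signal completely. These solutions are highly toxic, which means a dedicated waste bottle, no acids and nothing down the sink. I must rinse the azide out before any acetic acid step in staining.

Next I'll pretreat and split the wells. Half stay in azide, half get azide-free medium, and each half receives our molecule, a reference at 80 µM, or vehicle. I'll stain at 2 and 4 hours and divide each reading by its matched vehicle. The timing works, since the signal stays low for at least 4 further hours in 6% azide, and azide alone costs no biomass over the full 6.

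JG-1 and M4 remove nothing while that dose remains and disperse progressively once it's gone. That shows a reversible block, though it doesn't prove the cells recover fully.

Halted respiration is the likely explanation, but I'd also be adding about 0.92 M sodium salt, which may have a hand in both the darkness and the block. I'll put equimolar NaCl, 5.4% for 6% azide, through both readouts and do viable counts for survival.

What if less azide seems enough? Whether it would block dispersal is unknown, so I'll accept it only if it both silences my biofilm and reversibly stops a compound known to need active cells. If I need about 6% and NaCl does nothing, I'll pretreat at 6% for 2 hours and hold it there throughout treatment. If NaCl acts like azide, I'll move to a low-salt arrest before claiming anything about our molecule.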